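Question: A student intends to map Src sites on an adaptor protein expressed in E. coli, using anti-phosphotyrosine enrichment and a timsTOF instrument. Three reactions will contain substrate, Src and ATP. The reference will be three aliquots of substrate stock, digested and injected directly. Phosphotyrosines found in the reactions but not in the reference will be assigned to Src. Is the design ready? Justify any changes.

Model answer: The two groups differ in handling as well as in treatment. When only one group passes through a concentrating step, a trace common to both can be visible in that group alone, and so appear to have been created by the treatment.

Here only the reactions are enriched. They are also the only samples incubated with ATP, which a contaminating kinase could use. Both differences favour false assignments to Src, and confident spectra would not expose them.

Bacterially expressed substrates can yield identifiable phosphosites without added kinase, often in just some of the runs. The cause is undetermined, and evidence from different laboratories is mixed. Whether this adaptor does so with antibody enrichment has to be checked, and the proposed reference cannot settle it.

The student should replace it with at least three substrate-plus-ATP incubations from the same batch, carried through the same digestion, enrichment, acquisition and search. These should be injected first, or separated from the reactions by blanks. Every sample should receive a phosphotyrosine standard that the antibody captures, so that peak areas can be normalised and compared even in runs lacking an identification. A site belongs on the Src list only if it rises reproducibly above these controls. One that is unchanged cannot be attributed to Src.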